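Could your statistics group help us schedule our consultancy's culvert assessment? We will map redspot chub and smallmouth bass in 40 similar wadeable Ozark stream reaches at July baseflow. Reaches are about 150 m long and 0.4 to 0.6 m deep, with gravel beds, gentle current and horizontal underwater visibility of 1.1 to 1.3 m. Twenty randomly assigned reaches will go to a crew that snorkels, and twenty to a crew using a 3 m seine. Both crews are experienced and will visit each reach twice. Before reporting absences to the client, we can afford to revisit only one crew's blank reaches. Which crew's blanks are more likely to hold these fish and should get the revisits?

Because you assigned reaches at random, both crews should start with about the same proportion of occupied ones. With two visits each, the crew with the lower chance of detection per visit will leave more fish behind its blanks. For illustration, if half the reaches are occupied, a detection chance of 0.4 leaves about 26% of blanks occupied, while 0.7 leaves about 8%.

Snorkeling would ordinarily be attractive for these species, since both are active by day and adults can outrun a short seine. What if your visibility of about 1.2 m erased that advantage? For that to happen, the snorkeler would have to do worse than the net in the same water. A swimmer still scans a strip over 2 m wide, comparable to a bowed seine, and can count a fish that is already darting away. The seine records only what it lands. Your depths also let a mask be submerged comfortably. A restricted view alone is therefore no reason to rank the net higher.

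How much advantage remains is something only fishing the two methods side by side can tell, as a few paired reaches would here. In streams like yours, snorkeling generally detects chub and bass better even near 1 m visibility. Across a wider range of conditions it often finds them two to three times as often, though sometimes the methods are about even. Lower clarity tends to hurt seining too, which would be hard to predict.

Give the revisits to the seine crew's blank reaches. I expect them to hold more missed chub and bass, though the size of the gap in your streams is uncertain.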